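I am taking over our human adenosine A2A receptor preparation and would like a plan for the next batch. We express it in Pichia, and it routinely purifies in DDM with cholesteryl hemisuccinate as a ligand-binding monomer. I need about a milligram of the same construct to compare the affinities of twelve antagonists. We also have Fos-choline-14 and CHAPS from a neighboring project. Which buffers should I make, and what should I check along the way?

The usual approach is to purify in one detergent, and its weakness is that some receptors then offer you either monomers or activity, but not both. Human MT1 from Pichia is such a receptor. It is an inactive monomer in Fos-choline-14 and mainly an active oligomer in CHAPS, and Fos-choline-14 with only 0.1% CHAPS gives monomers that bind. Your receptor, though, is already both monomeric and active in DDM. There is no conflict for a mixture to resolve, so the usual approach is right.

1. Grow the same clone and prepare membranes as your lab normally does. Use past yields to choose the culture volume, allowing some extra for quality checks.

2. Solubilize at your established DDM concentration, with the customary cholesteryl hemisuccinate. If the batch is larger than usual, increase the volume so that the ratio of detergent to membrane protein stays the same.

3. Remove insoluble material by ultracentrifugation and load the supernatant onto the affinity resin. Wash and elute in your standard DDM buffers, keeping everything cold.

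4. Run size exclusion in the usual DDM buffer. Confirm that the main peak elutes at its normal position, and pool the monomer fractions without the leading shoulder.

5. Check purity on a gel, and run a saturation binding assay with your reference radioligand. This provides its dissociation constant and the concentration of binding sites in this batch.

6. Set up competition curves for the twelve antagonists, using the measured sites to keep receptor low enough to avoid ligand depletion. Hold detergent and solvent concentrations constant across wells, and include nonspecific binding controls.

7. Convert the half-maximal inhibitory concentrations to inhibition constants using the radioligand's concentration and dissociation constant.

Make up your normal DDM buffers and run the preparation as it stands.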